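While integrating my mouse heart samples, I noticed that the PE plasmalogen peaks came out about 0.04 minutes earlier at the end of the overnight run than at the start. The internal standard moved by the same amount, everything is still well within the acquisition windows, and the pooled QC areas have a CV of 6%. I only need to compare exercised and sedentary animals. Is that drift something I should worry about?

No, that drift is nothing to worry about. A shift of 0.04 minutes is only 2.4 seconds, which is normal over an overnight run and usually reflects a small change in column temperature or mobile phase composition. Your internal standard moved with the analytes, the peaks stayed inside their windows, and a pooled QC CV of 6% is comfortably below the usual 15 to 20% limit.

I'd finish the analysis this way:

1. Use the same integration settings for both groups, and glance at an early and a late injection to confirm that the boundaries follow the peaks.
2. Divide each area by the internal standard area, then normalize to tissue weight or protein.
3. Compare exercised and sedentary mice with each animal as one replicate, correcting for multiple comparisons if you test many species.

There's no need to rerun samples or apply a retention time correction. Note the drift and QC CV for your methods section, since both show that the run was stable.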